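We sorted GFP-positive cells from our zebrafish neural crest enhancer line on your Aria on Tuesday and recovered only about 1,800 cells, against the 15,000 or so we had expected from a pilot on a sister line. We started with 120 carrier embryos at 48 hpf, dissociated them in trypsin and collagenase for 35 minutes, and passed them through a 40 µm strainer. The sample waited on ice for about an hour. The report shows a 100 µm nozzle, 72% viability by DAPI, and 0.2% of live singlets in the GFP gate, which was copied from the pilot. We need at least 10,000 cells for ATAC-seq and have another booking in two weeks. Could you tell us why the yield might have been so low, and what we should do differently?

The copied gate is the likeliest culprit, since sister lines can differ greatly in brightness. Your figures imply about 900,000 live singlets, a reasonable harvest, so the main shortfall is the GFP fraction. Overlay Tuesday's file on the pilot: a population just below the gate means dimmer cells, while its absence suggests fewer labelled cells or selective loss during dissociation.

Before the booking, compare both lines under a microscope and run a small trial with non-transgenic siblings to set the gate. Pick embryos by fluorescence, stop digestion with serum as soon as they disperse, and check the strainer for green clumps. Keep the 100 µm nozzle, sort promptly and collect into BSA-coated tubes.

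If 0.2% is real, you will need about 700 embryos, preferably 900, or a low-input ATAC protocol.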